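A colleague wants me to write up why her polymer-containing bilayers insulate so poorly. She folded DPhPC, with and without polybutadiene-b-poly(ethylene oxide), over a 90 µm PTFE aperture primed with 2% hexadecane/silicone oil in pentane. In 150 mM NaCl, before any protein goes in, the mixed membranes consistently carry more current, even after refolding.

The routine reading would blame the polymer because everything else matched, but one primer need not suit two membranes. These hybrids reportedly leak when silicone oil is present, while pure DPhPC seals regardless. Refolding just left her oil where it was.

Before writing anything, I need a silicone-free chamber and film primed with 4% v/v hexadecane in pentane. Support for this explanation is thin, so I'll compare both compositions on both primers, several membranes apiece. Extra conductance appearing only in hybrids on the silicone mixture would mean an oil incompatibility.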